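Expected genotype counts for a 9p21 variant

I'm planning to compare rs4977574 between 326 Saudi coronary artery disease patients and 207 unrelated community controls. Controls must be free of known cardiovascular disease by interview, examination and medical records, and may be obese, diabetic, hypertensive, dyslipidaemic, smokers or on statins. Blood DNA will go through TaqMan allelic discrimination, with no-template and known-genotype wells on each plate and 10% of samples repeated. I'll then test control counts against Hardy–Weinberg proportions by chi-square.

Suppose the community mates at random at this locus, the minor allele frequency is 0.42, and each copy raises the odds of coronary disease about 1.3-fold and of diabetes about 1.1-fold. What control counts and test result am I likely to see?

I first work out the community expectation. A minor allele frequency of 0.42 gives proportions of 0.336, 0.487 and 0.176, or about 70, 101 and 37 among 207 people, allowing for rounding.

My controls differ from that community because cardiovascular disease has been excluded. If roughly 5 to 10% are removed, and the minor allele carries the risk, its frequency falls only to about 0.415. A multiplicative effect also leaves the remaining genotypes almost exactly in Hardy–Weinberg proportions, and the test uses the controls' own allele frequency, so that shift is absorbed.

Could admitting diabetic or otherwise unhealthy people distort things? Including them keeps the sample closer to the community. Even an entirely diabetic group would shift the frequency only to about 0.44, again with near-equilibrium proportions. Significance needs a heterozygote excess or deficit of about 14%, some fourteen people, whereas these selections should contribute well under one.

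I therefore expect about 70 major homozygotes, 101 heterozygotes and 36 minor homozygotes, each varying by roughly five to seven through sampling. Chi-square on one degree of freedom should fall below 3.84 about 95% of the time, consistent with equilibrium.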